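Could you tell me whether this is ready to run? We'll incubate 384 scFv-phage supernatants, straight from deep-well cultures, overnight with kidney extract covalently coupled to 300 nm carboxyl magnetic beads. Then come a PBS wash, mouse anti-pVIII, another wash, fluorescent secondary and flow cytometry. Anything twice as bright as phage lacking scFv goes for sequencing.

Most people would ask whether the extract will leach off overnight, but your covalent coupling takes care of that.

I'm more concerned that samples of unknown concentration will be judged against one cutoff, using a label that recognises every particle alike. Some particles always cling to a surface without recognising anything, and more cling when more are added. If they are all stained, abundance passes for binding.

Your cultures will differ in phage yield, and anti-pVIII stains whatever survives the first wash. Near 10^10/mL, even phage without scFv give high background this way, so you could end up sequencing clones whose only merit is productivity.

Drop the first wash. Staining with the free phage still present can keep background low and steady from 10^8 to 10^10/mL, probably because they soak up spare antibody, and enough signal remains to find binders. Add anti-pVIII at 1 µg/mL directly to the overnight mixture and shake for an hour at room temperature. Only then spin, wash once in PBS and add secondary. Before committing all 384, run control phage across that range in both orders, with a known binder if you have one, and adopt the order with the flattest, least variable background.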